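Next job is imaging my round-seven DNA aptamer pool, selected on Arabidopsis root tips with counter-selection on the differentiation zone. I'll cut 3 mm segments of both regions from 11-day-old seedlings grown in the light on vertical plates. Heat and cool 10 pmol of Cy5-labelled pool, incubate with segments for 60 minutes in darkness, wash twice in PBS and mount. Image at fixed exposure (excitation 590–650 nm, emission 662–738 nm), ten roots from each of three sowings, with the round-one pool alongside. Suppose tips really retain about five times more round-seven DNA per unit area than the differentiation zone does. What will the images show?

This Cy5 filter set also picks up chlorophyll, which emits around 680 nm, and roots grown in the light can develop some chloroplasts. They occur mainly in the inner tissues of the oldest root, near the hypocotyl, so any glow would favour the differentiation zone and shrink the contrast. To erase a fivefold difference, though, that extra glow would have to be about four times the zone's own Cy5 signal. Roots contain very little chlorophyll compared with leaves, and their other autofluorescence is mostly blue and green, so that is unlikely against a bright far-red dye. The round-one images will also put an upper limit on the background in each region.

I expect round-seven tips to be clearly brighter than the differentiation-zone segments in all three sowings. Provided the exposure does not saturate the tips, mean intensity per unit area should differ by roughly fivefold after background subtraction, and somewhat less in the raw images. The barely enriched round-one pool should give weaker tip staining and much less contrast between regions.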